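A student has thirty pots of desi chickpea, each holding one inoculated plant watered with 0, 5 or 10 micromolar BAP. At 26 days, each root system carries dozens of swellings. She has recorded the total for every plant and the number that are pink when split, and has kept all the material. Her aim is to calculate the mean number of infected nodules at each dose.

Let a plant carry N structures, of which I are infected nodules and P are pseudonodules induced by the cytokinin. Then N = I + P.

If a fraction a of infected nodules and a fraction b of pseudonodules are pink, the colour count is:

C = aI + bP.

Even when a = 1, C exceeds I by bP. Mature chickpea pseudonodules can be consistently pink without rhizobia, so b may approach 1. Equal numbers of the two structures would then double the count. Because BAP induces P, the error falls on the treated plants and does not cancel between doses. Counting structures with peripheral vascular bundles fails for the same reason.

We need a feature that pseudonodules lack, and infected cells supply it.

1. Raise inoculated solvent plants as positive references, uninoculated BAP plants as negative references, and uninoculated solvent plants to reveal contamination.
2. Choose structures randomly within each plant, giving pink and pale ones the same chance.
3. Embed them in 3% agarose and cut 100 micrometre vibratome sections through the centre.
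4. Stain with 0.05% toluidine blue, pH 4.4, for a time that separates the references.
5. Let k be the number with large central cells containing dark purple material. Let u be the number showing only smaller cells with clear interiors in several sections. Disregard walls, and record decayed specimens separately.
6. Random sampling makes k/(k + u) an estimate of I/N, so estimated I = Nk/(k + u).
7. Average these estimates within each dose, never borrowing another dose's fraction.

To check the negative reference, sterilise the surfaces of about ten pseudonodules from different plants in 1% sodium hypochlorite for five minutes. Rinse, crush and plate on rhizobial medium at 28°C, with true nodules alongside. Other bacteria may grow, so test whether isolates nodulate sterile-grown chickpeas without cytokinin.

These checks matter because evidence about b is only qualitative, and scoring error with both BAP and rhizobia present is unmeasured. The result estimates infection and does not establish nitrogen fixation.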